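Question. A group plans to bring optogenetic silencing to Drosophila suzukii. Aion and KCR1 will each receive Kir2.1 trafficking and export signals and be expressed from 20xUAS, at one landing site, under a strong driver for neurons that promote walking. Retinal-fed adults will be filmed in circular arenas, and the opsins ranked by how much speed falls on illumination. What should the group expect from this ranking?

Model answer. Two different proteins are being supplied at one high dose, and each is scored against its own resting state. Cells tolerate some foreign proteins better than others. One that interferes while supposedly idle leaves less function to remove, and so can rank lower even if it silences completely.

Aion is the likelier candidate here. In D. melanogaster larval nociceptive interneurons, this version can impair behavior at 20xUAS without light. The reason is unsettled, with leak and overload both possible. KCR1 with the same signals and copy number has no reported walking deficit in darkness, although strong pan-neuronal expression can cost some survival. The Aion flies may thus start slower, slow down less, and be wrongly judged to carry the poorer silencer. Since the species and neurons differ, this prediction needs testing.

The group should suit the vector to the protein, beginning with 5xUAS for Aion and the validated 20xUAS design for KCR1. For both, the walking speed of unlit, retinal-fed flies should match that of driver-only and effector-only controls. Where it does not, they should first remove stray light and, for Aion, retest after 595 nm closing light. Any line that remains slow needs its expression reduced before it is ranked.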